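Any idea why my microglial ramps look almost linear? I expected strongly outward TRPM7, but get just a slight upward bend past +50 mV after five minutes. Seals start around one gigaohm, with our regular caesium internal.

Most likely you have a small TRPM7 current buried under leak. A one gigaohm seal passes about 100 pA at +100 mV, which can rival the whole TRPM7 current in a microglial cell, and the bend past +50 mV is where the channel should emerge. Aim for at least 3 to 5 gigaohms with fire-polished pipettes and filtered solutions, and reject cells whose holding current creeps up.

The quickest check is to subtract the first ramps after break-in from those at five minutes. If a steeply outward current reversing near 0 mV remains, TRPM7 is there. If the linear part has grown too, the seal is deteriorating or another conductance is developing.

Next, check your internal, because millimolar magnesium or MgATP suppresses TRPM7. Try about 130 mM caesium methanesulfonate, 8 mM NaCl, 10 mM EGTA and 10 mM HEPES at pH 7.2, without magnesium, and allow eight to ten minutes. Keep 2 mM calcium and 1 mM magnesium in the bath, since removing divalents makes TRPM7 itself nearly linear.

Microglia also readily develop swelling-activated chloride current. Suspect this if cells swell and reversal follows chloride, and keep the internal 10 to 20 mOsm below the bath.

If it remains ambiguous, apply 10 to 30 µM NS8593 and examine the blocked component. Leave P/N subtraction off, as it can remove real TRPM7 current.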